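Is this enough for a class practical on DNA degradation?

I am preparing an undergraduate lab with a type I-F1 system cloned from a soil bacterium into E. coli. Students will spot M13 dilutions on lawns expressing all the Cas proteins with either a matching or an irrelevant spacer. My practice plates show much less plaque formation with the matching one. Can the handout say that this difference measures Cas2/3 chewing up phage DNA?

Plates like yours can arise when Cascade simply binds M13 DNA, which in at least one I-F1 system suppresses plaques without Cas2/3. Check yours by adding a lawn with Cascade and the matching spacer only. If it is equally protected, drop that claim.

To demonstrate the enzyme's contribution, have students transform both that strain and the complete one with multicopy target (protospacer plus PAM) and non-target plasmids separately. They should divide non-target by target transformation efficiency. Cascade alone will score above one, so attribute only the further increase to Cas2/3.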